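A mutation is seldom guaranteed to remove just one function, because the structure it alters may support several. In the ion channel ASIC3, the drug amiloride shifts the acidity at which the channel stops responding. Some mutations erase that shift, apparently identifying where the drug binds. But they also move the threshold with no drug present, so they may have damaged the response itself. What was assumed to be preserved has to be measured.

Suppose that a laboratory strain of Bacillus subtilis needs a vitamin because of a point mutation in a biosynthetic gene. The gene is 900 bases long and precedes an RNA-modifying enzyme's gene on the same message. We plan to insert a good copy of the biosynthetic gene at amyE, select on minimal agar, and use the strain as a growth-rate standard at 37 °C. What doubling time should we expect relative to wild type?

Vitamin synthesis, like drug binding, is the function supposedly removed. Production of the downstream enzyme, like the channel's ordinary response, is taken on trust. If the mutation disturbs the message's stability or translation, the strain could form colonies yet double slowly, making other slow strains look normal.

That outcome is possible here, but not assured. It occurs in flies, where the moi^1 point mutation roughly halves its transcript partner dTgs1, and restoring moi alone gives survival without full health. Unless the downstream enzyme is shown to be spared, build the standard with both coding sequences intact and in their natural order. Blot for that enzyme in wild type, mutant, and one-gene and two-gene rescues, looking for a deficit that only both genes correct. Accept the standard once its doubling time matches the wild-type parent's.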